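To learn whether a protein needs a helper to bind chromosomes, biologists switch on its gene, destroy the helper and measure binding. But destroying the helpers CBP and p300 can also increase production of the protein, possibly concealing a weaker grip by each molecule.

To estimate cell numbers, they add resazurin, a dye that living cells make fluorescent. Anti-androgen drugs can brighten prostate cancer cultures that have not grown, apparently because each cell converts more dye. Both interventions seem to alter the making of the signal.

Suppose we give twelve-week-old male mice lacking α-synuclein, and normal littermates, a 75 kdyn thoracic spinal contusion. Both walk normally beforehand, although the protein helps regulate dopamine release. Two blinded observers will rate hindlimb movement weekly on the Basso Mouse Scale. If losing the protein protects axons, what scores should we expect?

Here too, the intervention touches a step between the thing of interest and its signal, and could move one without the other. Surviving axons correspond to the cells, stepping to the fluorescence, and dopamine release to dye conversion. The direction cannot be deduced, but these knockouts can score about two points worse despite more spared axons and normal activity. Injury probably exposes weak dopamine drive, making protection look like harm.

Test this by stimulating dopamine receptors directly. On days 7 and 14, score both genotypes, inject the D1/D5 agonist SKF-81297 at 1 mg/kg intraperitoneally, and rescore 15 minutes later. A brief gain confined to knockouts, without extra general activity, would suggest surviving but underdriven circuits, though the evidence for this test is limited. Plot recovery from drug-free scores, and judge protection by counting axons.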